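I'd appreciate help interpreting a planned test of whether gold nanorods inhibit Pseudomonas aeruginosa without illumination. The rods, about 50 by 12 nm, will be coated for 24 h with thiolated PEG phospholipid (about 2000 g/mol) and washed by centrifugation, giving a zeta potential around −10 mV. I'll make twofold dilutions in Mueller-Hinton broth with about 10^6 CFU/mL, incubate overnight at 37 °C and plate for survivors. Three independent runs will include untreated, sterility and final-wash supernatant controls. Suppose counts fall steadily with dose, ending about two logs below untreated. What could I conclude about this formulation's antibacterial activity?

Let's follow a bacterium into the well. It lands in warm, rich broth, adjusts, and starts dividing roughly every half hour. Untreated, its population climbs from 10^6 to roughly 10^9 CFU/mL or more. With rods present, it spends the night meeting coated particles and anything they release. Brief room light during transfers supplies negligible heat, and dilution for plating relieves the exposure, so a surviving cell can form a colony.

Does it meet dispersed rods or clumps? Broth salts screen charge, and −10 mV would offer little protection alone. But our rods are stabilised mainly by the PEG layer, which works well at this salt concentration. We aren't relying on light absorption for either treatment or readout, and modest aggregation would mostly shift the effective dose. It is unlikely to manufacture a steady hundredfold fall in colonies. A spectrum of rods incubated in broth would show any substantial aggregation.

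Our cell might also meet leftover CTAB, if that was used in the synthesis. Long ligand exchange and washing should remove most of it, Pseudomonas is relatively tolerant of it, and the final-wash control tests the dissolved carryover. Any surfactant or silver released later from the rods would belong to this formulation's activity, although it would stop us crediting the gold itself.

Now we count the descendants. Two logs below an overnight control is roughly 10^7 CFU/mL, which is still above our starting density, so the population has probably grown, only less.

With clean sterility controls and an inactive wash supernatant, we can conclude that this formulation inhibits P. aeruginosa in a dose-dependent way without illumination, giving about 99% fewer viable counts than untreated at the top dose. We should call that growth inhibition. A bactericidal claim would need a three-log fall from the starting inoculum.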